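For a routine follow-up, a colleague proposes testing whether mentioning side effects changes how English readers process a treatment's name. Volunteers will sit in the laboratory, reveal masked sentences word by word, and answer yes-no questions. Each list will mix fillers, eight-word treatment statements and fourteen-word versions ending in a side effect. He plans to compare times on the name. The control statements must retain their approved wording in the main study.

The proposal changes content and length together. In online Czech word-by-word reading with masked sentences and typed answers, groups given longer versions spend roughly a quarter less time on unchanged words. Whether that extends to English, laboratory sessions, yes-no questions or mixed lists is unsettled. If it does, he could mistake it for an effect of mentioning side effects.

Because the controls cannot be padded, I recommend this pilot:

1. Use short statements and neutral extensions, with no side effects. Counterbalance length within readers, retaining the planned fillers, questions and trial count.
2. Keep shared words, except those ending either version or immediately following inserted material.
3. Fit log(time) ~ length * trial + (1 | participant) + (1 | item), with whichever random slopes are supported. Standardize trial and code short as −0.5 and long as +0.5. Convert the length coefficient b to a percentage using 100 × (exp(b) − 1).

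If the confidence interval excludes a consequential difference, he should proceed with his design. Otherwise, he should first try adding a fourteen-word neutral condition to the same lists as his comparison.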